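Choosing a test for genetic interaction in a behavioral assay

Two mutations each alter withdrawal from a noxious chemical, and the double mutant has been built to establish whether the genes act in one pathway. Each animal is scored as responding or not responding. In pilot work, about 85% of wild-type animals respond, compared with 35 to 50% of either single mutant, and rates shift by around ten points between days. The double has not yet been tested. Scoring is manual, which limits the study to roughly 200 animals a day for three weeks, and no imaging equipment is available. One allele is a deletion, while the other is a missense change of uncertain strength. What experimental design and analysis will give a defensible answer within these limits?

Test all four genotypes side by side each day, and use binomial regression with both mutations, their interaction and day as a blocking factor.

- Spend three days choosing a concentration that keeps the singles near 50% or above, leaving room for a worse double. Measure the floor with buffer and a strongly defective control.
- Run ten days with 40 animals per genotype, split across several plates, plus 40 for controls. Score each animal once, blind and in randomized order. This gives 400 per genotype, enough to resolve pairwise differences of about ten points.
- Define independence beforehand. I'd use multiplying response probabilities, which means a log link. With wild type at 85% and both singles at 50%, the double should then give about 29%. Ordinary logistic regression tests multiplying odds instead and can give a different verdict.
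- Allow for plate variation, and report confidence intervals comparing the double with both that prediction and the more defective single.

A double resembling the stronger single, and clearly above the independent prediction, supports a shared pathway. A worse double is ambiguous, because partial loss of function can produce enhancement within one pathway, particularly if the deletion is not null. Confirm that it is, and compare missense homozygotes with missense over a deficiency if available. A firm claim of parallel pathways should wait for two nulls.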